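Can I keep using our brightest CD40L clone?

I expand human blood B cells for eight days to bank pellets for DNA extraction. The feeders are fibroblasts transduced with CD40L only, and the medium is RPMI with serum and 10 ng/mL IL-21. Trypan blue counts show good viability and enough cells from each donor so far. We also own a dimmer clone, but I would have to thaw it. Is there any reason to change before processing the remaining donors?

Keep your current clone. Strong CD40L becomes a survival concern in IL-21 cultures when IL-4 is also present, whether added to the medium or secreted by engineered feeders. IL-4 can then cost you cells, and brighter feeders deepen the loss.

Your only added cytokine is IL-21, and your fibroblasts were given only CD40L. Under those conditions, bright feeders support good expansion, and there is no reason to expect better viability from the dimmer clone. Seed and feed as before, count live cells on day eight, and bank your pellets.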